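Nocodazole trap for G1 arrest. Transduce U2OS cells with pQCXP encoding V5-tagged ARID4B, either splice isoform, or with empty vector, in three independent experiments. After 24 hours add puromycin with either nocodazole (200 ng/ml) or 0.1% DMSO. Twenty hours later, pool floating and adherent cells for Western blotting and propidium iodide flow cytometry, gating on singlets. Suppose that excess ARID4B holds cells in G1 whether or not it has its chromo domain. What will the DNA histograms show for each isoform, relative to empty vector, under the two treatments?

I start with what the trap does. Nocodazole lets cycling cells replicate their DNA but stops them dividing, so they collect at 4N, while cells held in G1 stay at 2N. Twenty hours is roughly one U2OS cycle, enough to empty most of the G1 compartment. Pooling floating cells retains the loosely attached mitotic ones, and any that slip out of mitosis without dividing still read as 4N.

Could the V5 tag make ARID4B dominant negative? It would have to disrupt a functional contact in both isoforms, which is possible but unlikely for a 14-residue epitope. Untagged protein would test that, but since G1 arrest is assumed here, the tag bears only on its explanation and would not change the histograms.

I also wonder about puromycin. Twenty hours may not eliminate untransduced cells, and blocking their translation can strand some at 2N. To mimic the arrest, these cells would have to be much commoner in the ARID4B cultures, which the larger insert could cause by lowering titre. With reasonably efficient transduction, I expect a modest background, with dying cells increasingly falling into the excludable sub-G1 region. An untransduced well given both drugs would show its size.

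So with DMSO, I expect empty vector to give an ordinary asynchronous profile, and both isoforms to give a somewhat larger 2N peak with fewer S and G2/M cells. The difference may look modest because many control cells are already in G1. With nocodazole, empty vector should shift mostly to 4N, leaving little at 2N, whereas both isoforms should retain a clear 2N peak with a correspondingly smaller 4N peak. Some of their cells will still reach 4N because they expressed too little protein or had already passed the arrest point. At comparable expression on the blot, the two isoforms should look alike.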